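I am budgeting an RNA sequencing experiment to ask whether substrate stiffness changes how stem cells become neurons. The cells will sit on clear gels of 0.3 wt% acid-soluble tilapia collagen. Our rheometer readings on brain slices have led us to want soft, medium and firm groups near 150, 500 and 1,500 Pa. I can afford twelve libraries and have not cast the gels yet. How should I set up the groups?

Run three stiffnesses in four independent differentiations, but secure the stiffnesses first, because replication cannot rescue groups whose gels overlap.

Crosslink the pH 3 collagen directly, without neutralizing buffer, at final EDC/NHS concentrations of 22/2.2, 37/3.7 and 100/10 mM. Each keeps NHS at one tenth of EDC. A customary ratio of 0.5 makes the dose response irregular, so your medium group could land far from its label. Widening the doses will not help either, since 10 mM EDC barely gels and stiffness flattens beyond 100 mM.

Mix cold with NaCl held constant, set overnight at 25 °C, and give six 40-minute PBS washes. Coat all groups equally with vitronectin and seed on top.

These doses come from a single collagen source, and the middle one is interpolated. Before paying for libraries, check the storage modulus of day-old 22, 50 and 100 mM gels at 37 °C and adjust. Then include every stiffness in each differentiation, and model expression against measured modulus with differentiation batch as a blocking factor.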